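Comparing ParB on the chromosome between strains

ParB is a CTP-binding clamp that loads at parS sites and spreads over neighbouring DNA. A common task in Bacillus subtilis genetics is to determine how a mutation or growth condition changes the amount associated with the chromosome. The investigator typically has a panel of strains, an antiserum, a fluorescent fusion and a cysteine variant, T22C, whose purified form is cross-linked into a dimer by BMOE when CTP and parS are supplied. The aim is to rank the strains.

The usual first idea is to add BMOE to cells and read the dimer fraction as the loaded fraction. This fails because cross-linking captures present conformation, and the closure needed for loading need not last. Cells with normal CTP hydrolysis give barely any T22C dimer even with every parS site intact, although ParB forms bright foci and is strongly enriched near those sites. Hydrolysis presumably outpaces closure, leaving much of the localized protein with an open gate. Strains with very different occupancy can therefore all read near background.

Blocking hydrolysis with E78Q or E111Q produces the opposite error. The dimer becomes strong, but most of it remains when the strong parS sites are removed, because closed clamps also accumulate off DNA. These mutations also lower occupancy at parS and broaden the enriched region. Neither background turns dimer fraction into a measure of loading.

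Association must be measured directly, as follows.

1. Retain hydrolysis-proficient ParB in every strain, and include a strain lacking parS as the baseline.
2. Perform chromatin immunoprecipitation (ChIP), preferably with anti-ParB serum, since tags can reduce enrichment.
3. Use qPCR to measure each parS site, its flanks and a distant locus. At each position, divide the DNA recovered by the DNA in the input, correcting for the fraction of lysate saved as input. Compare this recovery with the baseline.
4. To compare totals, sequence the samples, ideally with a spike-in. Set windows from the observed profiles, subtract background and sum the signal over each entire enriched region. Peak height alone confounds amount with spreading.
5. Check the ranking by imaging, dividing ParB fluorescence in foci by total cellular ParB fluorescence after background subtraction.

The result is relative occupancy and does not count molecules. Gate cross-linking remains appropriate for questions about conformation, particularly with purified protein. Homologs from other species must be tested separately.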